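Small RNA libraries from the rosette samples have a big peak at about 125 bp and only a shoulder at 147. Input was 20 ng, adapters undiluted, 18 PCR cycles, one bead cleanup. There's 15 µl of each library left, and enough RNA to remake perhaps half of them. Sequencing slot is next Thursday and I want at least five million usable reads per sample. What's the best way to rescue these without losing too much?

Gel-purify what you have. The 125 bp peak is almost certainly adapter dimer and the shoulder is your library, too close in size for beads to separate well.

- Take half of each library and pool compatible indexes, balancing on the 147 bp signal. Pooling reduces losses.
- Run it on 6% native TBE polyacrylamide with a 20 bp ladder, and stain with SYBR Gold.
- Cut from about 140 to 155 bp, keeping both the 21 and 24 nt inserts.
- Crush, elute overnight, filter, and ethanol precipitate with GlycoBlue.
- Check on a High Sensitivity chip and quantify by qPCR. Aim for under 5% dimer, since it clusters preferentially.

If dimer persists, run a second gel. If yield falls below your facility's minimum, reamplify for four to six cycles with P5/P7 primers and clean up. A Pippin Prep with a 3% cassette is a good alternative if you have one.

Run the gel by Monday to leave time for remakes, and save the RNA for samples with almost no shoulder. For those, dilute the adapters about 1:4, or as your kit advises for low input. Record which you remade, as it can introduce a batch effect.

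Request 15 to 20 million raw reads per sample, because rRNA and tRNA fragments take a large share in leaves.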